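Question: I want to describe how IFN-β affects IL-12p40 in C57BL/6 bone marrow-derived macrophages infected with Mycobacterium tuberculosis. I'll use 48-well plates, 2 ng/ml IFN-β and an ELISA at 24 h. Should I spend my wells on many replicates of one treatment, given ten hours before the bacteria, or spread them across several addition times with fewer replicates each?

Best answer: Your first design lets one interval between two signals stand for all intervals. But cells that have had hours to respond to the first signal meet the second in an altered state, so even the direction of an effect can depend on the gap. Replication won't reveal that.

Here the signals are interferon and bacteria, and ten hours falls in a window where IL-12p40 rises, possibly through priming. You would report that IFN-β stimulates it, and miss that the same dose given at infection cuts it by about two thirds.

Spread the wells. Leads of 0–2 h suppress IL-12p40 and TNF-α, whereas leads of 8–12 h enhance them, although IL-10 rises either way. The evidence for this reversal is limited, so establish it in your own cells. Add IFN-β 12, 8, 4, 2 and 0 h beforehand, keep any washout consistent, and infect and harvest everything together. Divide each treated value by that of matched, untreated infected wells, and use independent experiments to estimate where the ratio crosses one.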